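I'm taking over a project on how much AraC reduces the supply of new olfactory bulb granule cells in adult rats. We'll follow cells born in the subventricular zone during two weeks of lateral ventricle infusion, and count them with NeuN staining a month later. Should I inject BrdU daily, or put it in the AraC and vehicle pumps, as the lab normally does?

I'll be counting several millimeters from the cannula, which gives me pause. Drugs eliminated on their way through tissue may never arrive at remote sites. That probably accounts for ventricular BrdU and AraC seeming to miss the rat medial amygdala.

But that problem needs distance between the drug and the cells at the time they divide. Mine divide along the wall of the infused ventricle. They incorporate BrdU or are stopped by AraC there, and the labeled survivors carry the mark to the bulb in their DNA. Neither drug has to make the trip.

I'll use the shared pump, which gives continuous labeling and spares fourteen injections per rat. Both groups get the same BrdU concentration, one also gets AraC, and I'll compare double-labeled granule cells as scheduled.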